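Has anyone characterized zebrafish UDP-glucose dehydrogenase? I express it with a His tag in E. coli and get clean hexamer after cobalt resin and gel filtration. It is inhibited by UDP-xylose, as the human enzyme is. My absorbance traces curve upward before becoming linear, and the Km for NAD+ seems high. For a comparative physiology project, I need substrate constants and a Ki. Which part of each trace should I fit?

Upward-curving traces can come from enzyme that starts out with an inhibitor attached. The human protein collects UDP-4-keto-xylose in E. coli and keeps it through salt washes, dialysis and gel filtration. This causes a lag and inflates apparent Km values, which choosing a later window will not fix. Evidence for other allosteric homologs is preliminary, so test yours.

**Measure occupancy first.** Scan imidazole-free protein at about 7 mg/mL. Boil for one minute, cool, centrifuge and scan the supernatant. At 1 cm, nucleotide molarity is supernatant A262 / 9,820. Subunit molarity is the original A280 minus the supernatant A280, divided by your protein's extinction coefficient (50,600 is the human value). Also check that an aliquot retains activity after exposure to pH 9.2.

**If it carries nucleotide and tolerates that pH, repurify.**

1. Load the resin and wash to baseline with 50 mM Na/K phosphate, pH 7.8, supplemented successively with 300 mM NaCl plus 5 mM imidazole, with 1 M NaCl, and with 10% glycerol.
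2. Switch to **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak is gone. Budget roughly 20 column volumes. Glycerol binds borate and lowers the pH, so exclude it.
3. Elute in the phosphate with 300 mM imidazole, and dialyze.
4. Repeat the boiling test, washing longer if nucleotide per subunit is not close to zero.
5. Assay 100 nM enzyme with 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, preferably by stopped flow. If yours behaves like the human enzyme, the lag will disappear, and five minutes with 1 µM UDP-xylose beforehand will restore it.

**Then fit.** For inhibition, take steady rates after any lag and before 10% substrate depletion. Fit at least three saturation curves globally to the Hill equation with apparent Km = Km(1 + [I]/Ki), allowing each its own Hill coefficient.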